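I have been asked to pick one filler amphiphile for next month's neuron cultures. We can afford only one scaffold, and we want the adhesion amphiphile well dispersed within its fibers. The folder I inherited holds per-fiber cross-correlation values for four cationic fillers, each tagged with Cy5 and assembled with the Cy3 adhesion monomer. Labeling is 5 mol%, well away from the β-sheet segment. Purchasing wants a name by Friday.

Most people would order the top scorer. Yet that score could partly reflect which molecule wears which dye. Even sparse, remote labels can shift the mean and distribution when traded, and using one scheme throughout doesn't guarantee cancellation. I'll delay the order and also image Cy5 adhesion monomer with Cy3 fillers. If the order flips, or the shifts rival the gaps between fillers, imaging can't choose. My recommendation will rest on unlabeled blends, where I want both nonadditive circular dichroism and converging hydrogen/deuterium exchange kinetics for the two monomers.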